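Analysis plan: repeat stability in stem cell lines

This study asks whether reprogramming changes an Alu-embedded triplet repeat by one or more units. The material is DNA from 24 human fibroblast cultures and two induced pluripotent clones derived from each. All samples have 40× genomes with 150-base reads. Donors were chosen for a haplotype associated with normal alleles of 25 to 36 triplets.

Ordinarily we would call repeats from the genomes, but few reads span longer alleles within an Alu, and most carriers could be miscalled. The genomes will therefore provide SNP haplotypes only.

Every culture and clone, including apparent homozygotes, will undergo long-range PCR from unique flanks and nanopore sequencing to about 3,000 spanning reads. TRGT boundaries and the basecalling model will remain constant, since changing models could mimic instability. Because depth cannot remove systematic offsets, counts will be reported as exact only after capillary sizing confirms a subset.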